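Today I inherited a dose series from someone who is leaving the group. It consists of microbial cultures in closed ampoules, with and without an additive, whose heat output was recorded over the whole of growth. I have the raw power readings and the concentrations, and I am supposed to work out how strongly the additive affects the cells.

Initial rates alone could fool me, since later phases may be more sensitive and changes in maximal rate and affinity can cancel. I'll plot power P against cumulative heat H and fit each metabolic phase separately with P = r0·H·(H0 − H)/(H0 − H + Hf), where H0 marks nutrient exhaustion. Then I'll compare both r0, the maximal rate, and Hf, which grows as apparent affinity weakens, with the control's matching phase. I can only call a dose inactive if both stay within replicate scatter in every phase.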